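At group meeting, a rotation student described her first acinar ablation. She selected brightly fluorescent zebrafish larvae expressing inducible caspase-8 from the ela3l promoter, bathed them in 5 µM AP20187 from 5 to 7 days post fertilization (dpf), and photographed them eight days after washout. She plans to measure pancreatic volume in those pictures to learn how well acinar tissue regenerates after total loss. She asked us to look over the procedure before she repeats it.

The natural first move is to count everything in the final pictures as newly regenerated. However, acinar tissue is still multiplying quickly at 5–7 dpf, and treatment then leaves around a twentieth behind to regrow early. Her endpoint hides that remnant.

She should keep the dose and shift exposure to 7–9 dpf, when proliferation has dropped. On days 2–4 after washout, acinar nuclei and acinar EdU labeling should be almost absent. Recovery should then follow a lag, apparently from ela3l-negative progenitors, although lineage tracing has yet to confirm that origin.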